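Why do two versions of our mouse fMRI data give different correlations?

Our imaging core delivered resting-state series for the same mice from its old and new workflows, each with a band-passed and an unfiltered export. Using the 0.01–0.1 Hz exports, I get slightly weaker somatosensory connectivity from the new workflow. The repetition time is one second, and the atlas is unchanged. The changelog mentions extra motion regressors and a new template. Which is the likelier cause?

Before choosing, confirm that both exports were really band-passed. A workflow can write a "filtered" file without running the filter, and its changelog would give you no warning.

For each mouse and workflow, evaluate `max(abs(filtered - unfiltered))` over all regions and time points. Getting zero means you have the same data under two names. Now view the spectra, which extend to 0.5 Hz at your sampling rate. Properly filtered series lose most of their power above 0.1 Hz. Don't rely on the low end, which drift correction also suppresses.

If the workflows differ here, run both unfiltered exports through one filter. Compute each mouse's old-minus-new network gap in z = arctanh(r), and compare it with the original gap. Report that change first, as the mismatch's contribution.

A skipped filter could plausibly explain a small gap of several hundredths, but probably not a large one. That scale comes from sparse human evidence, so trust your own mouse calculation.

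For whatever survives, or if the spectra already match, ask the core to swap the regressors and template one at a time.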